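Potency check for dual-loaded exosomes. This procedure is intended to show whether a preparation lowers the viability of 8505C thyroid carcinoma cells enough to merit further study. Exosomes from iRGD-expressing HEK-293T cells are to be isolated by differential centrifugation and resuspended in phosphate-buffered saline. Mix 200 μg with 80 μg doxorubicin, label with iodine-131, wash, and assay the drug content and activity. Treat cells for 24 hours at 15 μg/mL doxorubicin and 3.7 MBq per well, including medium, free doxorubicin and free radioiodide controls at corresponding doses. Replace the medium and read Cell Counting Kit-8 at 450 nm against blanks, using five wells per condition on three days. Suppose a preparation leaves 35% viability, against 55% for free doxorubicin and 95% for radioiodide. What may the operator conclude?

Your controls leave out unloaded exosomes, so it is worth asking whether the carrier could supply the extra toxicity. At the starting ratio, 15 μg/mL doxorubicin brings about 38 μg/mL of exosomes if loading is complete, and roughly 100 to 200 μg/mL at more realistic efficiencies. To take viability from 55% to 35% independently, the carrier would have to remove about 36% of the remaining signal. HEK-293T exosomes in saline are generally well tolerated, and iRGD is a targeting peptide with little toxicity at the amounts displayed on vesicles, so an effect that large in 24 hours is unlikely. Your decision also concerns the potency of the whole preparation, which does not require apportioning it among the components.

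Doxorubicin absorbs at 450 nm, but replacing the medium removes most of it before the reading. What remains in the cells should contribute very little absorbance, and would slightly raise apparent viability, so it cannot explain the preparation's advantage.

The 95% value for radioiodide is reasonable. These anaplastic cells concentrate iodide poorly, and radiation damage from the surrounding medium generally takes several days to appear fully in a metabolic assay. It therefore shows little early effect, without establishing that the cells could go on dividing.

Provided the difference holds across the three days, the operator may conclude that the preparation substantially lowers 8505C metabolic viability, outperforms either free agent at the corresponding dose, and merits further study. Independent action of the two free agents would leave about 52%, so 35% is consistent with improved delivery. Whether the gain comes from iRGD targeting, greater doxorubicin uptake or the bound iodine is a question for follow-up with unloaded, singly loaded and untargeted exosomes. The preparation passes this check as written.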